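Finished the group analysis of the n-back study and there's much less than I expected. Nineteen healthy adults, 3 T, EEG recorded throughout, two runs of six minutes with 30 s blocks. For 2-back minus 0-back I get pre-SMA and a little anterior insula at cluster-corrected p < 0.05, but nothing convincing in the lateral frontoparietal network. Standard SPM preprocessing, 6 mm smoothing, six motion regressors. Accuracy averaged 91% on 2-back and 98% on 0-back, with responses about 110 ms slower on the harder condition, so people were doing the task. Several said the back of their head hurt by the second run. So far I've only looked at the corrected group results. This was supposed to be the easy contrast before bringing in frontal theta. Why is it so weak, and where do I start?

My best bet is head motion, since people lying on painful electrodes shift about, and six regressors only partly correct that. This contrast should be clear with 19 people, and your behavioural effect is sound.

Start with the unthresholded group map, its mask.nii and the individual contrasts. If lateral cortex is outside the mask, find the participants with poor coverage or signal and check their registration and mean EPIs. EEG cables may darken a patch enough for SPM to exclude it, though that is unlikely to explain losing the whole network. If signal remains there, lower the masking threshold, add an explicit brain mask and refit. If the frontoparietal pattern is present but subthreshold, look for outliers and noisy runs.

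Next, plot framewise displacement and compare runs. More movement and weaker effects in run two would implicate discomfort. Refit with 24 motion parameters and spike regressors above about 0.5 mm, dropping runs with over 20% flagged. Check whether motion follows the blocks, because those regressors then remove task signal too.

If even still participants look weak, check the model against the logs: seconds versus scans, dummy volumes, condition order and 30 s durations. The default 128 s high-pass filter also eats signal if 2-back blocks recur about every two minutes or more, so set it to at least twice that interval.

Should the map stay thin, use independently defined dorsolateral prefrontal and parietal ROIs, which will also serve for theta. For future sessions, pad around the occipital electrodes with foam to spread the load.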